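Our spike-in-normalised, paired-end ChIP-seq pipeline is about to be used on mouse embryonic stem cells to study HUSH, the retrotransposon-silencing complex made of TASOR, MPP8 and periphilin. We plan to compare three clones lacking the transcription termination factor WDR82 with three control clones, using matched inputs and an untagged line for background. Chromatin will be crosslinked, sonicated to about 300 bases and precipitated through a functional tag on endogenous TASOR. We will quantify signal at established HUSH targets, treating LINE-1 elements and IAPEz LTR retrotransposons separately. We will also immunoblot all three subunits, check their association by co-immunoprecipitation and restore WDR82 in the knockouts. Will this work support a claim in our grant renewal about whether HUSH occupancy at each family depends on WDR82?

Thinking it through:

Removing WDR82 changes transcription as well as potentially changing HUSH, so the first question is what a difference in signal would mean. Polymerase will run past some normal stopping points, and because HUSH is recruited with the help of nascent RNA, the complex could move to newly transcribed regions. That could lower occupancy at established targets without WDR82 ever tethering it there. However, this would still be dependence on WDR82, which is all you propose to claim. Spike-in normalisation also prevents gains elsewhere from creating a false loss simply by taking a larger share of the reads.

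The knockout cells will also be adapting as you expand them. Clones can drift in differentiation state or chromosome number, and derepressed elements might add copies. Three independent clones per genotype make a shared accident unlikely, matched inputs account for DNA abundance, and a few insertions would barely alter families with hundreds or thousands of members. Restoring WDR82 then tests whether any difference reverses with the protein.

Another possibility is that HUSH itself dwindles, since its subunits depend on one another for stability. Less TASOR would give less signal even if recruitment were intact. Your immunoblots and co-immunoprecipitation address exactly that, while the untagged line shows how much signal comes from newly active chromatin sticking to the beads.

Finally, repeats are hard to map, and 300-base fragments will not identify every young copy. But a read that is ambiguous between two LINE-1 copies is still a LINE-1 read, and will not be mistaken for IAPEz. Because you analyse the families separately, a loss at one cannot conceal stable or increased binding at the other.

Yes, I am fairly confident that this work will support a claim about whether HUSH occupancy at each family depends on WDR82, including if the two give different answers. None of these concerns undermines that comparison, so go ahead as planned.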